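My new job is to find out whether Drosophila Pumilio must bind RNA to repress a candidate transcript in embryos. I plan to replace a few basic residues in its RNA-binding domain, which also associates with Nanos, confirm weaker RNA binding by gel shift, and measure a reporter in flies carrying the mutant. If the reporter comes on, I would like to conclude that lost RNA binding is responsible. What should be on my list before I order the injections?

I need a Nanos binding test. A substitution aimed at RNA can also remove a protein partner, and a gel shift with Pumilio alone would never show it. HIV-1 integrase is a useful reminder: K264A/K266A costs its isolated C-terminal domain about as much INI1 binding as TAR binding. Whether my substitutions do something similar is a question for the bench.

I will list the domain's known partners and test each directly, starting with Nanos under conditions that support the wild-type complex. Pull-downs should be in triplicate, with equal, subsaturating amounts of mutant and wild type, plus binding and nonbinding variants where available. If an association itself depends on RNA, its loss will not tell me which contact I broke. Keeping some other partner would not vouch for Nanos either.

I will give priority for injection to any variant that loses RNA binding and keeps its protein contacts. If none turns up and I have no independent evidence, I will describe any derepression as a requirement for the mutated region.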